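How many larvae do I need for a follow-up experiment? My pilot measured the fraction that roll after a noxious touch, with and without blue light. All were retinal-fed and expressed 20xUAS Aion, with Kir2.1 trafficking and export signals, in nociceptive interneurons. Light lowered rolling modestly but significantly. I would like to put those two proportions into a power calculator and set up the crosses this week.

First find out whether your unlit proportion is normal. This Aion design can reduce nociceptive behavior at 20xUAS before any activation. Your significant result does not exclude that, and you could end up powering a large experiment around an artificially small difference.

Test unlit, retinal-fed larvae alongside driver-only and effector-only larvae. If they match, use your pilot. If yours roll less, remove stray illumination, including activating light from the microscope, apply 595 nm closing light, and try again. A remaining gap calls for lower expression. Use 5xUAS, the better starting point for Aion with these signals. Its support is limited to one neuron type, and it does not extend to KCR1, which should start from its validated 20xUAS lines.

Repeat the pilot, opening Aion with about 5 seconds of 460 nm light at 8 mW/cm², and verify both a normal baseline and recovery after closing.

For independent groups, 80% power, and a two-sided alpha of 0.05, you need roughly n = 7.85 × [p₁(1 − p₁) + p₂(1 − p₂)] / (p₁ − p₂)² per group, using the new unlit and lit proportions.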